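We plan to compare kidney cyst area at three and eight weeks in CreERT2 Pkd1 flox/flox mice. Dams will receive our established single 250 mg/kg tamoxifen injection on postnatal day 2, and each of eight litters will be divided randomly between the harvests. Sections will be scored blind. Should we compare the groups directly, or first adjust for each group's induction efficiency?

Litter variation is the obvious concern, but dividing every litter between harvests balances it.

An age comparison resting on one fixed dose does make me pause, because the treatment may work unequally as animals develop. With tamoxifen through milk, measured kidney Pkd1 deletion drops from around 30% after day 2 dosing to about 1% after the first week. Comparing injection days therefore calls for measuring the locus at each, confirmed by a calibrated junction assay because excised circles can distort copy counts.

That problem requires different ages at induction, however, and your mice differ only in age at harvest. Both groups drink the same milk on the same days, before their paths separate, so neither starts with systematically more deletion. Compare cyst area directly, with litter as a blocking factor, provided your mice reliably reach eight weeks; this dose on day 2 can cause rapid kidney failure, so bring the late harvest forward if they don't.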